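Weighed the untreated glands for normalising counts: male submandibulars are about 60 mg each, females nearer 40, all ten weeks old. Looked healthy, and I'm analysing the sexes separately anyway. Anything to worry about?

No, those are reasonable weights for ten-week-old mice. Male submandibular glands are normally larger because androgens enlarge the granular convoluted tubules after puberty, and analysing the sexes separately is the right way to handle it.

A few habits will keep the normalisation reliable:

- Report cells per gland as well as per mg. Treatment can shrink or swell the gland and change the density without changing the cell number. Males may also have fewer cells per mg simply because they have more duct tissue.
- Trim and blot consistently, removing fat and lymph nodes and always treating the attached sublingual gland the same way. The nodes matter most, since even one can inflate leukocyte counts.
- If you digest only part of a gland, weigh that piece as well as the whole so that you can scale up.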